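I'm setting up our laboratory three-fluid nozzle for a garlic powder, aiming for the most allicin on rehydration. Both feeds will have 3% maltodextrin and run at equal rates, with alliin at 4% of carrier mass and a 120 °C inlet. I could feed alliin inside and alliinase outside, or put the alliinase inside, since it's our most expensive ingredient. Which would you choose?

Your choice decides how long the catalyst stays wet beside something it can consume. Big molecules fed at a droplet's edge tend to remain there and solidify early. Fed into the middle, they stay dissolved longest, just where small molecules are heading.

That is probably why enclosing alliinase backfires: alliin reaches it and is converted during drying. Expect the enzyme-inside option to give over 20% less allicin, in return for protection that the enzyme hardly needs under mild drying in maltodextrin.

Choose alliin inside and alliinase outside. Run each feed at 2.5 mL/min and hold the outlet to 50 °C or less. To economise on enzyme, use about a tenth of the alliin mass, adjusted for your preparation's activity. Equal masses gain nothing, while a hundredth gives roughly half the yield. Seal the powder dry as soon as you collect it.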